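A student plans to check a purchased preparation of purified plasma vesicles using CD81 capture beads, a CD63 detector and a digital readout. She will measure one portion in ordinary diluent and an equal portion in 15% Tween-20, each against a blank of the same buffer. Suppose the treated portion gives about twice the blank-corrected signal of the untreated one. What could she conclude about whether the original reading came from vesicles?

Most people would divide treated signal by untreated signal and call that the nonspecific fraction. Here it would be an impossible 200%. To see why the calculation fails, follow how a count arises.

1. Capture requires accessible CD81, and detection requires accessible CD63 on the same object.
2. Within the working range, signal minus blank is therefore roughly N × p, where N counts objects bearing both markers and p is their detectability.
3. Neither term requires intact vesicles, so disruption need not lower their product.

Tween-20 can indeed raise this signal, on limited evidence from one plasma standard. Fragmentation might increase N, or epitope unmasking might increase p. Her reading cannot distinguish these.

A useful control must remove the paired signal while preserving each antigen, since epitope damage alone would also lower p. She should try cooled sonication for 5 and 20 minutes, as the longer treatment can approach background. She should run equal inputs in replicate beside untreated material, match detergent in blanks and calibrators, and assay each antigen separately wherever signal nears the blank.

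She should reject the Tween-20 control without dismissing the original signal, and accept sonication only if it meets both requirements.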